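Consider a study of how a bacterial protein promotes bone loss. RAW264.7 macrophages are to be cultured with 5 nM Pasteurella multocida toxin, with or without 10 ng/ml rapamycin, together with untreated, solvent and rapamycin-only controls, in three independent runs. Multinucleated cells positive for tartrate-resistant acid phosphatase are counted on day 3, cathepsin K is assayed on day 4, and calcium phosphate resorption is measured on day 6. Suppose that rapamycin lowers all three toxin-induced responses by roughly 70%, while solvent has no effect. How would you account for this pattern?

Rapamycin binds FKBP12 and inhibits mTORC1, which drives the protein synthesis and growth that differentiating cells need. The three assays follow osteoclast formation, enzyme production and resorptive function. Could several days of rapamycin simply be killing the cells? At 10 ng/ml, about 11 nM, it generally slows macrophage growth without causing much apoptosis. Death sufficient to explain a 70% fall, already present by day 3, is therefore unlikely and should be conspicuous in the rapamycin-only wells.

The best explanation is that toxin-driven osteoclast formation depends substantially on mTORC1. With that pathway inhibited, fewer precursors become multinucleated osteoclasts, so cathepsin K and resorption fall in step.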